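A sample goes on changing until something actually stops it, and that may be well after the experimenter considers the job finished.

Some proteins gather into droplets when a tag that keeps them soluble is cut off. Arginine can disperse young droplets, possibly by competing for contacts between the molecules, but day-old ones are more stubborn. The material probably rearranges as it stands.

Other changes happen during processing. To measure a sulfur–sulfur link between protein disulfide isomerase and its partner, biochemists cap the reactive sulfur groups and unfold the pair. Most links can vanish anyway, probably because a buried group escapes capping and attacks them.

The mechanisms differ, but in both cases the form finally examined is no longer the one prepared.

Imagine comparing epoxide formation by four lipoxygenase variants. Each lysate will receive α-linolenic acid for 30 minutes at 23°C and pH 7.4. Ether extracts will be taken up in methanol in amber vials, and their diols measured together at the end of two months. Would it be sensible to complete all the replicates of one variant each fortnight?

That calendar gives each variant's extracts a different age, like young and old droplets. And as with the buried sulfur group, something presumed gone may remain reactive. Here it is the epoxide, which the solvent can attack. Counting only diols will understate its production, while the earliest variant may seem to make the most of two novel compounds. Unlike the loss during unfolding, this change is gradual, so promptness should help.

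The surprise is the epoxide's longevity. Its famous relative leukotriene A4 hydrolyses in seconds, but some of this 15,16-epoxytriene apparently survives both incubation and extraction. Methanol slowly converts it to a 1:1 pair of 9-methoxy-16-hydroxy artifacts.

Include every variant in each batch, and analyse batches promptly. If storage is unavoidable, try dry acetonitrile at −80°C under argon, checking this untested precaution against fresh aliquots. Keep a methanol aliquot too, identify its adducts by gas chromatography and mass spectrometry, and add them to its hydrolysis diols when estimating epoxide formation.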